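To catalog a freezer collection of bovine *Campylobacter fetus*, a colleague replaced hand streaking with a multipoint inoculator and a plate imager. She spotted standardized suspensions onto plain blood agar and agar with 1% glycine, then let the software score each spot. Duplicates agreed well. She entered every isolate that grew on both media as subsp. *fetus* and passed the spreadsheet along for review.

The imager detects growth consistently, but those spots could still be subsp. *venerealis*, whose tolerance reaches 1.1% glycine. Its biovar intermedius is particularly easy to overlook.

She should stamp the suspensions across plates holding 0, 1.0, 1.1, 1.2, 1.3 and 1.5% and log the highest level with definite growth. A provisional *fetus* label requires a value over 1.1%, and the remainder need genotyping. The cutoff is not well established, so every plate should carry genetically verified *fetus*, *venerealis* and intermedius spots to show whether it separates the subspecies with her equipment.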